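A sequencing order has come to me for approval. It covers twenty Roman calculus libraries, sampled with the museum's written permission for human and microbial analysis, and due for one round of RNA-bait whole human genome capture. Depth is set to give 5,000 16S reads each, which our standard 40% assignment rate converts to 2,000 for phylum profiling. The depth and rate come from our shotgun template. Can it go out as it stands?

Anyone might ask whether we're allowed to study both host and microbes, but the permission covers both.

I'm less comfortable with a conversion factor that has been carried across a change of method. Such a factor describes the material and its handling together. Once the handling changes, the input count can arrive exactly on target while the useful output falls short, and a check on the input will never reveal it.

Our input is 16S alignments, and our conversion is the 40% that receive an OTU. I'd expect this order to deliver nearer 1,000 assigned reads than 2,000. Rarefying at the intended depth could then exclude most of the burials.

I know that only as an empirical property of calculus: after whole human genome capture, about half as many apparent 16S reads may be assignable. There is no established explanation. It happens with the 16S percentage intact and human reads below 1%, and I mustn't count on longer fragments to rescue it. Fortunately, the assigned remainder preserves the broad phylum composition.

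I'll send the order back with a provisional target of 10,000 16S reads per library, since 10,000 × 0.4 × 0.5 is 2,000. Several libraries should go first, as captured and uncaptured pairs, to test that 0.5. I'll also look at duplication, which can rise steeply after capture, before releasing the doubled order.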